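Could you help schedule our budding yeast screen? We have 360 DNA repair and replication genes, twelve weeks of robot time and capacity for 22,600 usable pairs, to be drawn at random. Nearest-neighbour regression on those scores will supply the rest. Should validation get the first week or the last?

The timetable depends on something earlier: you'll be seeking similar profiles in data that are about two thirds gaps. Two randomly sampled records coincide only where both happened to be measured, so their overlap shrinks as coverage squared. This probably makes the choice of neighbours noisy.

Your genes would share about 44 partners. Validation in week twelve might reveal weak predictions with no budget left to improve them.

At half coverage or less, crossing a random reference panel against every gene can outperform scattering. Not every lab finds this, so before week one, mask a similar dense map repeatedly to 35% both ways and compare accuracy. If the panel does better, book 68 randomly chosen genes against all the others and each other, totalling 22,134 pairs. Spread the remaining 466, drawn randomly from outside the panel, over all twelve weeks. Use them solely for validation, since cross-validation on panel pairs may misrepresent the unmeasured block.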